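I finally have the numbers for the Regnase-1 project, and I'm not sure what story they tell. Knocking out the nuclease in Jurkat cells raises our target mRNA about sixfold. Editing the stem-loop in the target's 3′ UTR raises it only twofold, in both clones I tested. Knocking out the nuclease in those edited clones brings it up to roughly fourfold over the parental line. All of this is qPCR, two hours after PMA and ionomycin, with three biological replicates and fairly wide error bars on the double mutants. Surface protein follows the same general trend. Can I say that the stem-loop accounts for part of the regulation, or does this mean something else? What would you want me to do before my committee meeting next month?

Yes, provisionally. Knockout raises the mRNA sixfold with the stem-loop intact but only twofold once it's edited, suggesting that the loop mediates part of the regulation. The remainder could reflect another site, residual recognition or stronger activation in knockouts. Don't interpret four versus six yet, given those error bars.

Before committee, I would:

1. Test the genotype-by-edit interaction on ΔCq values, adding replicates to reach five or six and confirming loss of Regnase-1 protein in the doubles.
2. Measure decay in all four genotypes over two hours with 5 µg/mL actinomycin D, plus pre-mRNA before treatment to check transcription.
3. Include unstimulated cells, because PMA and ionomycin trigger MALT1 cleavage of Regnase-1, potentially shrinking your effects.

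If time allows, compare wild-type and edited 3′ UTR reporters with active or nuclease-dead Regnase-1. Should the doubles stay below the knockout alone, the edit itself may lower the RNA, making twofold an underestimate. Check it for a new miRNA or splice site, and compare a small loop deletion.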